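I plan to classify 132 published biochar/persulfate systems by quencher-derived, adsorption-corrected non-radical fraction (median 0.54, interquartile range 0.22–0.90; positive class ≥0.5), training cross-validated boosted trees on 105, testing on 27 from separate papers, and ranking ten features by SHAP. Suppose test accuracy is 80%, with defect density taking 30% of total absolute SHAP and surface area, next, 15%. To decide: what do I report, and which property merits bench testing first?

A median of 0.54 means the classes are nearly balanced, so always guessing the majority would score a little over 50%, assuming a similar test set. Accuracy of 80% is about 22 of 27 correct, with a rough 95% interval of 60–90%. That is useful signal on unseen papers, though imprecisely measured, especially where several systems share a paper.

Could the 0.5 cutoff be manufacturing the ranking? That would require many systems to sit close enough to it for measurement noise to switch their labels. Here a quarter lie at or below 0.22 and a quarter at or above 0.90. If the middle half is spread fairly evenly, roughly 15% of the total, or 20 systems, fall within 0.1 of the cutoff, and errors of that size would flip only a minority of those. A handful of flips would mainly cost some accuracy and would be unlikely to create a twofold lead for one feature. The threshold also has a chemical meaning, marking whether non-radical routes account for most of the removal. I'll keep it.

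Defect density's 30% against surface area's 15% is a clear lead within this model. These are shares of model attribution, and absolute SHAP has no sign, so I'll read the direction from the dependence plot. Defects are also a plausible lever, since they can bind persulfate and support surface electron transfer.

I'll report the class definition and fraction distribution, the split by paper, accuracy with its interval and majority baseline, the confusion matrix, and the SHAP ranking with directions. Defect density is the leading predictor of quencher-assigned non-radical dominance, with surface area second. Defect density goes to the bench first, in a series of biochars from one feedstock with graded defect levels and surface areas matched as closely as practical.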